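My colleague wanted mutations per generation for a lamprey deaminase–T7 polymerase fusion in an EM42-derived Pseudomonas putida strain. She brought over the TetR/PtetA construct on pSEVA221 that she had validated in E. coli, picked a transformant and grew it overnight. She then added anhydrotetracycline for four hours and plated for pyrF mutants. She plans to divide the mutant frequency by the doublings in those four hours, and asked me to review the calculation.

Resistant colonies descend from mutations made whenever the fusion was present, which here may be ever since transformation. A TetR/PtetA cassette that is tight in E. coli can be almost fully on in P. putida, even at low copy. For her combination, expect about 1-fold induction. Counting only four hours could therefore greatly overstate the rate.

Before calculating anything, she should put GFP in her exact cassette and backbone. She should run cytometry in both hosts at zero, one and two hours, with and without 0.5 µM anhydrotetracycline, alongside empty-vector cells. From the medians, fold induction is (induced − empty)/(uninduced − empty).

If the P. putida peaks are bright and overlapping, with a ratio near one, exposure began at plasmid entry and includes colony and overnight growth. Without a record of that growth, she should report only a mutant frequency. A true four-hour window would require a changed or retuned regulator.

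The evidence for this failure is narrow, and results elsewhere are mixed. Other Tet designs, some identically named, are inducible in this species, so her own test must decide.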